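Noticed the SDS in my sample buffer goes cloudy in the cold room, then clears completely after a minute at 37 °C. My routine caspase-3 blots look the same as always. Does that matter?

No, it doesn't matter. SDS comes out of solution in the cold and redissolves unchanged on warming. Since your buffer clears completely and the blots look the same, carry on using it.

Just make sure it is clear and well mixed before pipetting, so that each sample gets the right amount of SDS. To skip the warming step, keep it at room temperature without reducing agent and add DTT or β-mercaptoethanol on the day. If it already contains reducing agent, store small aliquots at −20 °C.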